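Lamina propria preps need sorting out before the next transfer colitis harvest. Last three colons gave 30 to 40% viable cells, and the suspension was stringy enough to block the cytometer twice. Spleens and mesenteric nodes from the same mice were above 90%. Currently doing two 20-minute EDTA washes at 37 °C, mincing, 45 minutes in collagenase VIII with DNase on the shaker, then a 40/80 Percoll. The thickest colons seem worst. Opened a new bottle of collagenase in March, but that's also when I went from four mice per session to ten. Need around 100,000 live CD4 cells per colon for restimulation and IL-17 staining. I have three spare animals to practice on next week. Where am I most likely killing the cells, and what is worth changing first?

Most likely the cells are dying while ten colons wait their turn, with overdigestion by the new collagenase next. The strings are probably DNA from dead cells plus mucus, both worse in inflamed tissue. I'd change batch size first.

- Work in groups of three or four, killing mice only as you can process them. Hold tissue in cold medium with 5% serum.
- Rinse twice after EDTA, since carryover inhibits both enzymes. Digest in warm medium containing calcium and magnesium, starting around 0.5 mg/mL collagenase and 0.1 mg/mL fresh DNase I.
- Collect released cells into cold medium with serum at 20 minutes, and redigest only the remaining pieces. Give thick colons twice the volume.
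- Run Percoll at room temperature without the brake, and filter at 40 µm just before acquisition.

Split each practice colon lengthwise. Compare immediate processing with your longest ten-mouse delay in one, current with half-strength collagenase in another, and the old with the revised protocol in the third. Count live CD4 cells before and after Percoll. If the gradient loses most, use a single 40% spin, and if digestion stays harsh, try collagenase D or Liberase TL.

Healthy colons may miss 100,000 CD4 cells, and untransferred Rags have no T cells, but colitic ones should exceed it. Use a fixable viability dye after restimulation.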